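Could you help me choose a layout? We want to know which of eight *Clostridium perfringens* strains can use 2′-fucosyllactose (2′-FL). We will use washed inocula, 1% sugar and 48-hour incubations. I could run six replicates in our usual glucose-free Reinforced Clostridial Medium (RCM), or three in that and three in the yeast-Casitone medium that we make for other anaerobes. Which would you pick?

Sugar carried over from the starter cultures is a common concern, but washing takes care of it.

Your real choice is between repeating a condition and varying it. Repetition reduces scatter, but if the condition itself keeps a trait from showing, you merely become more confident of the wrong answer.

RCM can do just that. *C. perfringens* may grow no better in it with 2′-FL than without, yet consume the sugar partly or wholly in yeast-Casitone medium. This is an unexplained observation with a narrow basis, but it concerns exactly your species and sugar. Six tidy replicates could give you eight false non-users, even with thriving glucose controls.

Take the split layout, with no-sugar, glucose and uninoculated controls for each medium, and compare growth only within a medium. Whatever the curves show, run the supernatants on thin-layer chromatography with 2′-FL, lactose and fucose standards. If both products accumulate, you have shown only cleavage. Call a strain a user when the 2′-FL declines and growth or fermentation acids exceed the no-sugar control, and say in which medium.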